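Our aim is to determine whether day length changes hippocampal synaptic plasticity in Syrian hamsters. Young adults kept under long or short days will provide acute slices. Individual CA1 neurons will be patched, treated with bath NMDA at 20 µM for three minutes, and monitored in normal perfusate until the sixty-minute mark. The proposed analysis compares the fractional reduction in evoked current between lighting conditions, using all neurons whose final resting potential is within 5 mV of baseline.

The inclusion rule depends on something the treatment itself can alter. In mature slices, NMDA followed by simple washout can leave a neuron irreversibly depolarized, probably because retained agonist sustains current through unblocked channels. If day length affects that vulnerability, unequal exclusions could resemble a difference in plasticity. The plan therefore adds an antagonist chase and treats recovery as an outcome.

**Acquisition.** The perfusate will consist of NaCl (125 mM), NaHCO₃ (25 mM), NaH₂PO₄ (1.25 mM), KCl (3 mM), glucose (25 mM), CaCl₂ (2 mM), MgCl₂ (1.3 mM) and sodium ascorbate (1 mM). It will be gassed with carbogen, held at 32°C and supplied at 3 mL/min. Once the baseline is stable, slices will receive three minutes of 20 µM NMDA, immediately followed by five minutes of 100 µM APV, and then perfusate alone. The handover is the critical step, so APV will wait in a third, prefilled line whose delay matches the NMDA line.

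**Validation.** The recipe was developed for mice, without quantifying cell loss or the protection from each ingredient. Preliminary hamster recordings must therefore show transient firing, expected to last about four minutes, then sustained repolarization and lasting depression. A reduction near 30% is only a rough guide in this species. Repeated failure to recover will prompt a check of APV delivery time. Recovery without depression will prompt a search for APV arriving too soon or remaining from an earlier run. Including APV during the whole induction should abolish the effect.

**Analysis.** We will first tabulate neurons that did not repolarize, by lighting condition and treatment. Within each condition, current changes will be referenced to recordings of equal length given APV without NMDA, which should not move resting potential. We will then compare these differences across day lengths, accounting for cells from the same animal. The same controls will distinguish treatment effects on firing from gradual drift in spike threshold and upstroke. No NMDA receptor measurements will be taken before the antagonist has cleared.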